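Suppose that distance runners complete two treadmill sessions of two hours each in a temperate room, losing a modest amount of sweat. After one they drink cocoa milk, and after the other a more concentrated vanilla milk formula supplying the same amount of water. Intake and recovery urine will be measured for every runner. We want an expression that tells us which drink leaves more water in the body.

Swallowed water can leave through the bowel as well as the bladder. After prolonged running, milk drink carbohydrate is incompletely absorbed and holds water in the gut. Some runners have no symptoms, while others get diarrhoea, even without known lactose intolerance.

Let I be water intake, U urine and S stool water. Setting aside skin and breathing losses, retention is R = (I − U − S)/I. The customary (I − U)/I exceeds this by S/I, so alone it is an upper bound.

Call the lower-urine drink A and the other B. With matched intake:

R(A) − R(B) = [(U(B) − U(A)) − (S(A) − S(B))]/I.

The first difference is A's urine saving, and the second is its extra stool water. Using the same runners twice removes the second only if both drinks give equal stool water losses.

To judge its size, record every movement's consistency and approximate mass throughout urine collection, averaging in zero for runners who pass nothing. Rank A first if its extra stool is small beside its saving. If they are comparable, measure and subtract stool water, or else report the ranking as unresolved.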